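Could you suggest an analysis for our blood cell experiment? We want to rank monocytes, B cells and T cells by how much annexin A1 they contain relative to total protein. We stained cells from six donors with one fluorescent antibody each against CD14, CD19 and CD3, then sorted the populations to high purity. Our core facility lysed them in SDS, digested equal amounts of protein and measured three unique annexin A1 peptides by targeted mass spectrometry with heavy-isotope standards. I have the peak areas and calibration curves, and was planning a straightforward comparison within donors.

Your straightforward comparison is appropriate. Rankings of cell types need extra confirmation when abundance is inferred from immunostaining brightness, because an antibody that recognizes the correct cells may still detect its target more efficiently in some than in others. Your antibodies only decided which tube each cell entered. Annexin A1 was measured as peptides from denatured lysates, so its signal does not depend on antibody access, and a second antibody is unnecessary.

1. Inspect the chromatograms. Each native peptide should elute with its heavy standard and show matching fragment proportions. Exclude peaks with clear interference.

2. Divide each native peak area by the corresponding heavy area. Convert that ratio to an amount using the calibration curve, and check that it lies within the quantifiable range. Flag anything below that range instead of entering zero.

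3. Divide by the protein input represented in the measurement to obtain femtomoles per microgram. This matches your question about abundance relative to total protein.

4. Take log2 of these values and check that the three peptides follow a similar pattern across samples. Average them to obtain one value per population per donor, using the same peptides throughout.

5. Within each donor, calculate monocytes minus B cells, monocytes minus T cells, and B cells minus T cells. Your sample size is six, however many injections the facility ran.

6. For each contrast, calculate the mean difference and its 95% confidence interval, which for six donors is mean ± 2.57 × SD/√6. Raise two to the power of the mean and both limits to obtain fold differences. If you run paired tests, apply a Holm correction across the three.

7. Plot the populations with lines joining each donor's values, and give the sort purities in the legend.

Where the differences are clear, you can report them directly as differences in annexin A1 abundance.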